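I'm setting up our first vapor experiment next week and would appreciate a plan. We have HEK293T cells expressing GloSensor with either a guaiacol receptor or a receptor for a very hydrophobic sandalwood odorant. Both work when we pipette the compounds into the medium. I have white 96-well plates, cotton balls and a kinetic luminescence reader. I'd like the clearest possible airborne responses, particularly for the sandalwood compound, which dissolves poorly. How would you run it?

The choice that matters most is to keep 50 µL of medium over the cells for both odorants. You might be inclined to leave just a film so the sandalwood compound gets through sooner, but at 20 µL you should anticipate a peak about threefold smaller. Hydrophobic compounds do not appear to be exempt. A film may expose cells to drying and osmotic stress, and it holds less substrate, although those possibilities have not been disentangled.

1. Incubate the cells in CO2-independent medium with 4% GloSensor reagent for two hours at 37 °C.
2. Make sure all wells end up with 50 µL, a depth of about 1.6 mm. Any mismatch could pass for a difference between your receptors.
3. Lodge a 7 mm cotton ball above each liquid surface, then let the plate settle in the reader for 20 minutes.
4. Wet the cotton with 150 µL of aqueous odorant, initially at 100 µM, and record at five-second intervals for one hour. Include wells without odorant.
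5. Put forskolin on the cotton over a few control wells. It cannot evaporate, so a response points to liquid getting through.

Treat 50 µL as a starting value, because it has little testing behind it and more could be better. To check, run volumes 10 µL apart, including 60 and 70 µL if the cotton remains clear. For each time point, subtract the odorant-free signal at that volume, divide by the peak difference at 50 µL, and multiply by 100. Compare peaks across at least three independent experiments. Look at raw baselines as well, since a low one exaggerates fold change.

Alongside that series, add forskolin directly to the medium, adjusting the amount to keep its final concentration equal. If low volumes weaken this response too, the likely trouble is in the cells or reporter. Redo the series if you move to short puffs, a humidified chamber or another reporter.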